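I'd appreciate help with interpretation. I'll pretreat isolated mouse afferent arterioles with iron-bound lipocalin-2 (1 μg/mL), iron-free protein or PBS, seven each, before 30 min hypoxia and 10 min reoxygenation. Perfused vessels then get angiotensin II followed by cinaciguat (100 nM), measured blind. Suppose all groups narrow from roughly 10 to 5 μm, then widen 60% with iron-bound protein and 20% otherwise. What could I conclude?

Taking the percentages relative to the constricted diameter, vessels given iron-bound lipocalin-2 widen from 5 to about 8 μm, and the others to about 6 μm. If the apparent benefit later proved false, the first step to revisit would be this calculation, since unequal starting diameters can manufacture percentage differences. Here, however, all groups share both resting and constricted diameters. Turning the same 1 μm gain into 60% would require a starting lumen below 2 μm, so normalisation cannot explain the result.

One step earlier lies the assumption that cinaciguat caused all the widening. Angiotensin II constriction can fade, and the PBS and iron-free groups cannot reveal this because both receive the drug. Fading could account for much of their 20%. To explain the difference between groups, however, it would have to be about 2 μm greater after iron-bound protein alone, despite matching initial constriction. That is possible, but less likely than a changed drug response.

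The remaining risk lies in equating a larger response with a healthier enzyme. Cinaciguat preferentially activates oxidised or haem-free soluble guanylyl cyclase. Greater dilation could therefore reflect preserved enzyme or downstream signalling, but also a larger oxidised pool, which iron delivery could plausibly produce. This leaves the functional difference intact while limiting its interpretation.

The supported conclusion is that the iron-bound preparation enhances dilation during cinaciguat exposure after hypoxia and reoxygenation, by about 2 μm, without evidently changing resting diameter or angiotensin II constriction. Iron-free protein has no apparent effect at this dose, so the activity depends on the iron-loaded preparation. Calling this restoration would require normoxic vessels to show that there was a deficit. Vehicle time controls would establish the drug-specific share, a nitric oxide donor would test the native enzyme, and the iron-siderophore complex alone would show whether the protein is needed.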